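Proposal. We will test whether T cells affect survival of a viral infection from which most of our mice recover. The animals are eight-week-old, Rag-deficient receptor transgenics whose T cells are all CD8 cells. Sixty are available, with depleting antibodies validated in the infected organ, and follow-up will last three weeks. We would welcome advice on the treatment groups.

Review. Poor tissue depletion would be the obvious concern, but your validation covers it. Wholesale removal of a cell compartment raises another, since partial removal can leave a component that does harm. Beta-spectrin offers an analogy, binding a partner poorly until a leftover helix, probably masking the site, is also cut off. Among T cells, losing one subset can be deadlier than losing both. Findings are mixed, so in mice with both subsets you should check single depletions, recovery and late clearance.

That reversal, however, needs a second subset to leave behind, and your mice have only one. Removing CD8 cells is both the single and the complete depletion. Randomize 30 mice to anti-CD8 and 30 to isotype, maintain treatment through recovery, and compare survival by log-rank test. No further arms are needed.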